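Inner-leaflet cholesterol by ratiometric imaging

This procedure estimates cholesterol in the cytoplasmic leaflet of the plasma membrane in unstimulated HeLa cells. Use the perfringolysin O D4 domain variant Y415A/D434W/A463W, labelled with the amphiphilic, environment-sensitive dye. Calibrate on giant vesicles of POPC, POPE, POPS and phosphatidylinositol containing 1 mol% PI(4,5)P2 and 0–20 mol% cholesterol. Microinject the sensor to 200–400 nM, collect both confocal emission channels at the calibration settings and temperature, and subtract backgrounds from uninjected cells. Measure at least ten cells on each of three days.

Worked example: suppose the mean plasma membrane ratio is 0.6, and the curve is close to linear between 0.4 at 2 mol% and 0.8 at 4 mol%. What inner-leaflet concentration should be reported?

The calibration vesicles reproduce the main phospholipids of the cytoplasmic leaflet but contain no diacylglycerol. This is worth a thought because D4 responds to the cholesterol it can reach. Diacylglycerol has a very small headgroup and competes with cholesterol for shelter beneath neighbouring phospholipids, so it can increase sensor binding without any change in cholesterol content. Any resulting error would make the cellular estimate too high.

The size of that error depends on how much of the phospholipids' sheltering capacity diacylglycerol takes up. In unstimulated cells it is rapidly phosphorylated or hydrolysed, and it makes up roughly 1 mol% or less of plasma membrane lipid. At the cholesterol levels on this part of the curve, phospholipids outnumber the two lipids combined by more than twenty to one. Such a small addition takes up little of the available shelter and should change cholesterol accessibility only slightly. A substantial bias would require diacylglycerol to accumulate well above resting levels, as it might after strong phospholipase C activation, or a membrane already close to its capacity for holding cholesterol. Neither describes this measurement, so the vesicle calibration can be used as it stands.

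The measured ratio lies between the two calibration points, where linear interpolation is appropriate. The curve rises by 0.4 ratio units over 2 mol%, giving a slope of 0.2 per mol%. A ratio of 0.6 is 0.2 above the lower point and therefore corresponds to 2 + (0.2/0.2) = 3 mol%.

Convert each cell's background-subtracted ratio in the same way, average the cells within each day, and use the three daily means to express the variation. Report an inner-leaflet cholesterol concentration of approximately 3 mol%, together with that variation, the number of cells and the composition of the calibration vesicles.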